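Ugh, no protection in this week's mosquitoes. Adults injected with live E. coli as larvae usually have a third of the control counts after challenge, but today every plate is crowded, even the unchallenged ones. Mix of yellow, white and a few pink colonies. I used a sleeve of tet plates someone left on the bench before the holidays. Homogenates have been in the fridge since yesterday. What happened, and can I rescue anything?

The old tet plates are my best bet. Tetracycline degrades with light and warmth, and mixed colours from unchallenged mosquitoes suggest their normal flora grew through, hiding any protection.

Keep the homogenates cold and replate today on fresh plates, adding tet at your usual concentration once the agar has cooled to about 50°C. Plate your usual dilutions plus one either side, and read after a night at 37°C. Counts can drift in the fridge, so compare groups within this run and flag the delay. If you have spare adults, challenge them as a backup.

Alongside, streak your challenge strain, a tet-sensitive E. coli and an unchallenged homogenate on both old and new plates. Sensitive E. coli growing only on the old ones confirms failed tet. Also incubate an unopened old plate and plate some grinding buffer to check for contamination. If the buffer grows, replace it, though fresh selection may still rescue these samples.

Should unchallenged primed adults still give E. coli-like colonies, they may be carrying the larval dose, assuming that strain was also resistant. I wouldn't count just the white colonies on today's plates, since plenty of resident bacteria look the same. Store the new batch dated and wrapped in foil at 4°C, and use it within about two weeks.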